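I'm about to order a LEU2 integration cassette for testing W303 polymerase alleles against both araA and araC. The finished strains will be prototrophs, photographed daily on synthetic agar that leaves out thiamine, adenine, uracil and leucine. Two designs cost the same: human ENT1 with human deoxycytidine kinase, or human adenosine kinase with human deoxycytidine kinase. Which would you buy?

Each design is a bet on why the cell ignores a drug that needs metabolising. Either too little gets in, or too little is converted afterwards. Both failures look like healthy growth, and a gene aimed at the wrong one leaves the real obstruction standing.

Your first cassette bets partly on entry, and asks deoxycytidine kinase (DCK) to convert both drugs. Since araA is a relatively poor substrate for it, alleles with modest araA sensitivity could be scored as normal, although the size of that loss is unknown.

Reasoning alone can't locate the obstruction, but for W303 on your agar it is known. Native uptake is enough, the first phosphorylation is what mainly limits both drugs, and human adenosine kinase (ADK) with DCK sensitises cells to both. Buy the second cassette, driving ADK from the TEF1 promoter and DCK from ADH1. Keep thiamine out, since its absence may derepress native transporters, though that explanation is inferred. Check both proteins in every strain, then titrate from about 10–20 μM until an engineered Pol δ proofreading mutant struggles and its engineered parent still grows.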